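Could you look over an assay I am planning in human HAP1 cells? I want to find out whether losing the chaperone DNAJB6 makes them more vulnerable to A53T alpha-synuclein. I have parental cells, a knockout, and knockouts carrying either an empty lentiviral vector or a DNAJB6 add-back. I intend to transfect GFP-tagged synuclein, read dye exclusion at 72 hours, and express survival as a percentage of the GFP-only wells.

Find out whether all four lines tolerate the GFP plasmid before you make it your 100%. In SerpinB2-knockout mouse fibroblasts carrying an empty GFP vector, a plasmid encoding just mCherry is toxic, while the rescued cells tolerate it. Whether DNAJB6 loss does anything similar is an open question. If it does, your percentages would omit the damage common to GFP and synuclein, along with the add-back's protection against it.

1. Plate each line for three treatments: transfection reagent alone, GFP and synuclein-GFP.
2. Confirm that transfection efficiencies are similar and high enough for a loss to show, because untransfected cells dilute it.
3. At 72 hours, score all cells, including those in the medium.
4. Compare GFP with reagent alone separately in each line. Do not let the plain knockout stand in for its empty-vector derivative.

If GFP is harmless throughout, keep your planned percentages. If it lowers survival anywhere, divide both plasmids' viabilities in every line by that line's reagent-only viability, and present the GFP and synuclein results side by side.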